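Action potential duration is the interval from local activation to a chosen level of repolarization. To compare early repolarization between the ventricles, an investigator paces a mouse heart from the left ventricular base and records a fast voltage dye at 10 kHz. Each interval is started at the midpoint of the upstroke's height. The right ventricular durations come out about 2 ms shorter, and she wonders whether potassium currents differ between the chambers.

Inspect the upstrokes, and restart every interval at the derivative peak of the initial fast rise before comparing durations. The thin right wall often shows a slow second phase, probably septal, which delays the midpoint by roughly 2 ms. A late start shortens the measured duration by the same amount. Derivative timing removes only about half of this bias, so a small remaining difference at two-phase sites does not establish different currents. Because support for these magnitudes is limited, give both sets of durations and check the starting times against unipolar electrograms.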